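When does adding a potent substance change nothing?

Wheat lacking a zinc storage transporter cannot keep surplus zinc from its flowers. Plain compost contains enough to sterilise it, so plants set no grain with or without extra zinc. A fertile baseline requires washed roots and a very low zinc feed.

A nitric oxide donor shifts the voltage of isolated snail neurons but barely affects them within their ganglion, whose own nitric oxide probably saturates the response. Blocking production restores the effect. In both cases, the control has already been dosed.

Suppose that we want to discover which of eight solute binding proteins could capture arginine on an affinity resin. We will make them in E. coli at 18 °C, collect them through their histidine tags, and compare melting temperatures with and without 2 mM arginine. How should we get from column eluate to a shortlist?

The substance under test is again available beforehand.

| Case | Unplanned source | Compromised control |
|---|---|---|
| Wheat | Compost | No extra zinc |
| Neuron | Surrounding tissue | No donor |
| Protein | Host metabolites | No added arginine |

If arginine travels with a protein, as it probably can, the shift will read low and a useful candidate may be dropped. Here there is no continuing supply to shut off, so you must remove what is bound.

Ordinary preparations can be entirely unresponsive to millimolar ligand, although theory predicts some stabilisation, and still shift about 10 °C after exhaustive dialysis. Give each eluate about four well-agitated buffer changes, then test at 20–40 µM. Retest any earlier negatives after this treatment, and confirm shifts of at least 2 °C by calorimetry.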